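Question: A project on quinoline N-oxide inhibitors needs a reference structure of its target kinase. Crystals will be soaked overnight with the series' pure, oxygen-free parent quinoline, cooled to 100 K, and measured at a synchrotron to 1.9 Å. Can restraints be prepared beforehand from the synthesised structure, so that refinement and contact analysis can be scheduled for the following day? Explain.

Model answer: The plan fixes a molecule's identity before exposing it to intense radiation. That can mislead when a susceptible group reacts and its product is modelled as the original. With quinoline N-oxides, oxygen can pass from nitrogen to a ring carbon, probably during collection, making restraints based on the stock wrong.

That rearrangement requires an oxygen on the nitrogen. Although the project concerns N-oxides, the compound entering these crystals has no oxygen to move.

The schedule is therefore reasonable. Prepare one set of restraints from the parent quinoline, fit it to the difference density, and refine with ordinary validation. Analyse its contacts and deposit it as usual, allowing no extra time for comparing isomers.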